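Glance at the low yield of a polysaccharide-cutting copper enzyme in phosphate buffer, and you might call it a poor catalyst. Yet with some of these enzymes, phosphate itself slows the step that activates the copper and shortens the enzyme's working life. Initial rates can look normal throughout.

Likewise, faint antibody staining of a plant cell wall suggests that the target sugar is scarce. But the salty buffer that suits one family of antibodies can dim another, probably by weakening its binding. Bright staining by the first family gives no warning.

In both cases, a plentiful supporting ingredient changes the result, while a less sensitive measurement reassures us. Now try this one.

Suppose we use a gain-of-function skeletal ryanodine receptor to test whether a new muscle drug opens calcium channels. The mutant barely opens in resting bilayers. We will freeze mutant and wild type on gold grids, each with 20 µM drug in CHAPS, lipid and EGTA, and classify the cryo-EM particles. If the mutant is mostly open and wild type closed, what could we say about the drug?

Like the phosphate and the salt, the detergent is abundant and never varied, so whatever it does gets credited to something else. Wild type resembles the tolerant antibody: it can withstand conditions that a more delicate protein cannot.

Our two examples lost activity, so they wouldn't tell you the direction here. This preparation can favour opening, probably because of CHAPS, and a sensitized mutant can be mostly open with no agonist whatever. We could be calling an inert drug an activator.

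So we can say nothing about the drug yet. Freeze both proteins without it, keeping detergent, buffer, grid support and processing identical, and judge each fraction against its partner. Record both in bilayers with 2 mM ATP at 40 nM free calcium, since resting recordings hide their difference. If the mutant opens much more there, be ready for an open majority even on the drug-free grid, and test the drug in bilayers too.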